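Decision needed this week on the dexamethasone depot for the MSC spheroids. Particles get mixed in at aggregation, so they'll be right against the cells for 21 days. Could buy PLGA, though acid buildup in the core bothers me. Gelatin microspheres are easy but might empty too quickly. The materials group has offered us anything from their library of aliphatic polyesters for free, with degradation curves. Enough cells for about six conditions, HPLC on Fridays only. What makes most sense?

I'd buy PLGA. Dexamethasone is potent enough that you need very little polymer, and small particles shed their acid fairly readily, so core acidification is unlikely at a low dose. Plain gelatin would probably empty within hours to days. The free polyesters are worth a later look, but degradation curves tell you neither how the drug releases nor how cells tolerate three weeks of contact. I'd only start there if one already has both kinds of data.

Start with ester-capped 75:25 PLGA, or 50:50 if you want substantial erosion by day 21. Use an oil-in-water emulsion with about 10% drug feed and 1% PVA, aiming for 10 to 20 µm to limit uptake. Choose dexamethasone itself, since the phosphate salt escapes into the water. Wash away free crystals, freeze-dry and measure loading, which is often low. Then set the particle dose to give roughly 100 nM between medium changes.

My six conditions would be:

- Untreated spheroids set the baseline.
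- Soluble dexamethasone at 100 nM is the benchmark.
- Blank particles at the higher dose reveal carrier effects.
- Blanks plus soluble drug show whether the carrier impairs differentiation.
- Loaded particles at the calculated dose test the depot.
- Loaded particles at three times that dose cover slow release.

Before committing cells, run release in buffer at 37 °C, with enough volume to stay well below saturation. Sample at 4 hours, at day 1 and then on your feeding schedule, freezing everything for Fridays. Two HPLC sessions will show the burst and early rate, and the study can continue alongside the culture. If the burst is large, presoak the particles for a day. If release then stalls, move to a lower molecular weight, acid-terminated 50:50 grade.

Set aside a few spheroids for sectioning at days 7 and 21. More core death with blanks than in untreated spheroids of the same size would be the reason to cut the polymer dose or try slower-degrading polycaprolactone.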